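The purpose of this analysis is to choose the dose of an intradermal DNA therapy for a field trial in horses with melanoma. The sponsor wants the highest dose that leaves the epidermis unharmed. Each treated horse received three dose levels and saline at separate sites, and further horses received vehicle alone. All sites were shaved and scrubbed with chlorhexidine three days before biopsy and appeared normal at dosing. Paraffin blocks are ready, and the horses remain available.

**Control tissue will be assessed before any dose is ranked.** This preparation can leave microscopic ulcers and perivascular dermatitis in outwardly normal horse skin for days. Simply choosing the highest dose that matches saline could therefore advance one whose damage is masked.

We will collect untouched skin and uninjected skin prepared on the same schedule. A blinded reader will grade the epidermis, papillary dermis and reticular dermis separately. Similar ulceration across prepared sites will be assigned to preparation, and only an excess within the same horse will count against a dose.

Calprotectin-positive myeloid cells will be averaged over five random fields per dermal layer, excluding epidermis and hair sheaths. Vehicle-only horses will help reveal systemic increases at saline sites. These counts cannot establish epidermal safety.

**If controls are ulcerated, no dose will be declared safe for the epidermis because it resembles them.** Selection will then await a repeat using gentle clipping, with shaving immediately before biopsy. Since that change is untested, pilot biopsies must first confirm intact control epidermis.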